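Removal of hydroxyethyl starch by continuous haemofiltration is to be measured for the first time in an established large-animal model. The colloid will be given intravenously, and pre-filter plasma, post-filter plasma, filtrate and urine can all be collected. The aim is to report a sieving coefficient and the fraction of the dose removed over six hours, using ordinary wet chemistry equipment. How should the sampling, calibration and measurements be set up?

Measure HES in all four fluids with anthrone, and calculate removal from complete timed filtrate collections. Avoid measuring HES by acid hydrolysis and enzymatic assay, which detects only unsubstituted glucose. Circulating HES becomes more substituted even during infusion, so that method can read low from the first sample despite full spike recovery, by roughly a fifth for 130/0.42 in pig plasma. The bias may differ in filtrate, so it need not cancel in the sieving coefficient.

- Use post-dilution at constant flows, with filtration fraction below about 20 to 25%. Sample post-filter blood before replacement fluid enters, and weigh the infusion bag to establish the dose.
- Take blanks before dosing, then simultaneous pre-filter, post-filter and fresh filtrate samples at the end of infusion and at about 1, 2, 4 and 6 hours from its start. Collect all filtrate and urine hourly, weighing and mixing before sampling. Separate plasma promptly and freeze aliquots.
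- Deproteinise with cold trichloroacetic acid at about 5% final. Heat one volume of diluted supernatant with five of fresh 0.2% anthrone in roughly 75% sulphuric acid for ten minutes at 100°C, using a fume hood and face protection. Cool and read at 620 nm.
- Calibrate with the infused lot at about 20 to 200 mg/l after dilution. Check low and high spikes in every fluid, aiming for 90 to 110% recovery.
- Measure free glucose enzymatically in every sample, and subtract its contribution using an anthrone glucose curve.

The sieving coefficient is twice the filtrate concentration divided by the sum of the pre-filter and post-filter plasma concentrations. Report it at each time, with transmembrane pressure, since fouling and the changing molecular sizes will shift it. If you need pre-dilution, correct the inlet concentration for it.

The fraction removed is the sum of concentration times volume for all filtrate collections, divided by the dose. Report urine separately, and don't attribute the remainder to membrane adsorption, since much stays in plasma and tissue.

Before the first animal, recirculate spiked blood through a bench circuit. Glucose can swamp a small HES signal in filtrate, and if it does, remove it on desalting columns and recheck recovery.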